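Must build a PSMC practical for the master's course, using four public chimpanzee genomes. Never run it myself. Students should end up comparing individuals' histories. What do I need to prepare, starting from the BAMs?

Prepare one PSMC input file per chimpanzee, plus finished runs and bootstraps, because calling genotypes takes hours and even one fit can outlast a class. Install psmc, samtools, bcftools and gnuplot, and fetch the exact reference used for the BAMs. Ideally, choose different subspecies at similar depths of 18x or more.

For the autosomes, pipe `bcftools mpileup -q 30 -Q 20 -f ref.fa chimp.bam` through `bcftools call -c` and `vcfutils.pl vcf2fq`, setting `-d` to a third of mean depth and `-D` to twice the mean. Convert with `fq2psmcfa -q20`.

Run `psmc -N25 -t15 -r5 -p "4+25*2+4+6"`, then repeat with the first `4` split into `2+2` and `1+1+1+1`. Splitting can remove or create false recent peaks that students would read as differences between animals. For each genome, keep the pattern that minimises extreme spikes one step wide, or the unsplit one if all are clean. Make 100 bootstraps each with that pattern using `splitfa` and `psmc -b`, then plot with `psmc_plot.pl`, using about 25 years per generation and a mutation rate of 1.5e-8.

In class, let students fit one chromosome for practice, then overlay your full results, labelled by pattern. Ask where the bootstrap bands separate, whether recent differences hold under a shared pattern and what changing the mutation rate does, reminding them that the last 25,000 years or so are poorly resolved. One genome downsampled to 8x makes a good lesson in how missed heterozygotes mimic a different history. Rehearse it all on a student account to get the timings.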